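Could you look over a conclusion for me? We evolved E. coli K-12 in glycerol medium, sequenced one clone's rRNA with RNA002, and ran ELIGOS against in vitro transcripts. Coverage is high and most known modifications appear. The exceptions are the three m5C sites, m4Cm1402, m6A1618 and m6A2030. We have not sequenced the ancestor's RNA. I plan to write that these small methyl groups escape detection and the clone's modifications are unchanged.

A2030 is the odd one out on your list. This workflow normally calls it in wild type, whereas your other five sites are normally missed. Although A1618 carries the same modification, detectability belongs to the individual site, so excusing both would hide a possible drop in RlmJ methylation.

Report A2030 as a candidate loss or reduction and the other five as undetermined. Results vary between labs, so check that your ancestor gives the A2030 call when processed identically. Begin with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tune these on the ancestor's known sites, and inspect about five nucleotides on each side.

Next, compare error rates around A2030. If the clone matches the unmodified transcript, loss is supported. An intermediate rate suggests partial methylation, and an ancestral rate points to a threshold artefact.

If the drop holds, sequence rlmJ and its promoter. Confirm the site by SELECT or oligonucleotide mass spectrometry, ideally alongside knockout and complemented strains.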